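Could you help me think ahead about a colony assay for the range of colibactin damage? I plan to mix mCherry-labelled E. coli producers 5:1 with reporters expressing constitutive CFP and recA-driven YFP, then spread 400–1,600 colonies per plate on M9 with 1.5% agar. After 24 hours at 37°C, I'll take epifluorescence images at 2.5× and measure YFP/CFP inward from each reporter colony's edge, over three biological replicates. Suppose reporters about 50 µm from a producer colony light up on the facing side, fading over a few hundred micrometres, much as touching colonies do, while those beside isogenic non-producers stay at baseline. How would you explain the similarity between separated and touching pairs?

A 50 µm gap is only a few dozen cell lengths, and single bacteria won't show at 2.5×, so I'd first ask whether stray producers could have crossed it and made contact. That would require them to move over the surface, but E. coli swarming generally needs soft, moist agar of around 0.5% and rich nutrients. On M9 with 1.5% agar, colonies expand by growth and keep compact edges. A substantial invasion would also show up in mCherry, while a few unseen cells could hardly induce a band hundreds of micrometres deep by contact. You can treat the gaps as real.

The simplest explanation is that both kinds of pair are exposed in the same way: colibactin leaves the producers, diffuses through the agar and the reporter colony, and damages DNA, which activates the recA promoter. Even in touching colonies, only a thin layer of reporters actually meets a producer, so most responding cells are already at a distance. The signal fades as the compound spreads out, decays and reacts. Because 50 µm is small compared with a range of a few hundred micrometres, adding that gap should change the profile only modestly.

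The baseline signal beside isogenic non-producers ties the response to colibactin production, and dividing by CFP accounts for differences in cell density. You could conclude that, under these conditions, colibactin triggers a DNA damage response in neighbouring bacteria without needing direct contact.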